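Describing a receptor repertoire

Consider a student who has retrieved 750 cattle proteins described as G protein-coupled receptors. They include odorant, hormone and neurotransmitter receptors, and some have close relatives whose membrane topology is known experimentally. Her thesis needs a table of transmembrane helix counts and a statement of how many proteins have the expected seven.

A table made in one pass with the top-rated predictor could present hundreds of ordinary receptors as structural oddities. The rating comes from a benchmark purged of redundancy, where a particular weakness costs little. In a family, that weakness can recur in every relative. Some tools keep their accuracy while others lose tens of percentage points, and neither profile use nor the familiarity of the fold reveals which will do so.

The student should begin with curated annotations, estimating how many entries really belong and should have seven helices. If she needs only a descriptive figure, these serve about as well as a consensus, though many were themselves predicted. To go further, she removes transit and signal peptides, fixing the new N-terminus as non-cytosolic after each signal peptide removal.

The decisive step is a local test. She runs several algorithmically different predictors and measures each one's per-protein accuracy on well-characterized members of every large subfamily. Published experience is inconsistent and based on older software. Two tools can even swap places between receptor collections, for unknown reasons, so only her own sequences and pipeline can show whether she has a problem.

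Next she borrows experimental topology from homologs that exceed 40% identity and 80% of the query's length, provided the alignment covers all helices. This evidence receives a weight of about 20, while each predictor receives its accuracy, between 0 and 1. For every residue she calculates:

support for a label = summed weight of sources giving that label / total weight

These supports constrain a topology hidden Markov model, whose best path supplies the count. The mean posterior probability of the labels along that path gives its reliability. About 0.85 is a starting threshold, which she should recalibrate on her data. Finally, she examines low reliabilities, divided votes and counts other than seven before interpreting any of them biologically.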